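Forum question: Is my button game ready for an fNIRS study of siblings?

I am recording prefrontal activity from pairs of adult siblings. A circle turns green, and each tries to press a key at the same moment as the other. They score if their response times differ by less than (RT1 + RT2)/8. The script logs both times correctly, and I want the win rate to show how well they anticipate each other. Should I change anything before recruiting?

Best answer: Yes. Siblings who simply react at top speed will often win without coordinating, because fast reactions are naturally alike. Narrow their margin smoothly. For each RT under 1.6 seconds, set A = (exp(RT) − 1)/2.5; otherwise, set A = RT. Award a point when the raw gap is below (A1 + A2)/8. Tell players that responding quickly makes the game harder, but keep the formula and breakpoint secret. Results across labs are mixed and may not carry over, so pilot whether coordinating pairs beat racing pairs.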